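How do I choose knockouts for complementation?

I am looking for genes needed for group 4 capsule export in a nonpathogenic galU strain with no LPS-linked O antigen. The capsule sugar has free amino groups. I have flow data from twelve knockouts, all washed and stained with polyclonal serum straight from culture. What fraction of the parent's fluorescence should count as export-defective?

Best answer: Remeasure before setting a cutoff. Live cells in this background can stain weakly and inconsistently despite exporting capsule, so you could pursue the wrong genes. Put each gently collected, unwashed pellet into 0.5% formalin in PBS, rock overnight at room temperature, and then wash and stain. Formaldehyde probably secures loose polymer through its amino groups, and polyclonal antibodies can still bind. This is established for just one polymer, so verify that it strengthens the parent's signal while polymer-negative and preimmune controls stay dark. Then complement the knockouts that remain reproducibly dim.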